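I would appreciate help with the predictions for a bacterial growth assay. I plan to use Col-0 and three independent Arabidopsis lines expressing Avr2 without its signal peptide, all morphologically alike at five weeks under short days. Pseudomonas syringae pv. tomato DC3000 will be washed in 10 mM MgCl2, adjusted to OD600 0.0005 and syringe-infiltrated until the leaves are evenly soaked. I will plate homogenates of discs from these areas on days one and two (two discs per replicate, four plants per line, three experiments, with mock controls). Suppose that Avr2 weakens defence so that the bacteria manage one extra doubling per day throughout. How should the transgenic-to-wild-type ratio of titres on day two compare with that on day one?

Syringe infiltration fills the leaf's air spaces with suspension, so the starting dose per disc is set by the bacterial concentration and the air volume under that area. Bacteria then multiply from that dose, and each extra doubling multiplies the titre by two.

Could the transgenic leaves simply take up more bacteria? With one suspension, evenly soaked tissue and plants that look alike, any difference should be small, and a twofold head start would need about twice the air space per disc. More decisively, a dose difference would multiply both days' ratios by the same factor, so it cancels when you compare them. Your low inoculum also leaves room for several logs of growth.

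The transgenic-to-wild-type ratio should therefore be about 2 on day one and about 4 on day two, so **the day-two ratio should be twice the day-one ratio**. On a log10 plot of CFU per cm², the gap between each Avr2 line and Col-0 will widen from about 0.3 to about 0.6.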